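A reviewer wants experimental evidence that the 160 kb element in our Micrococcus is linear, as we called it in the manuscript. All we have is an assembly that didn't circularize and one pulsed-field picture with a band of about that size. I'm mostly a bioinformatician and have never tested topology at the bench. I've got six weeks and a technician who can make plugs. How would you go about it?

I'd cut the element with an enzyme predicted to cut it once. A linear molecule gives two fragments adding up to 160 kb, whereas a circle gives a single 160 kb band. Together with an S1 comparison, that should satisfy the reviewer and fits comfortably into six weeks.

- In week one, choose two single cutters with different, off-centre sites well away from the contig ends, or double cutters if necessary (three fragments if linear, two if circular). AseI, DraI, SspI, SpeI and XbaI are good candidates in high-GC DNA. Meanwhile, have your technician make plugs, using 1 to 2 mg/ml lysozyme at 37 °C before overnight proteinase K at 50 °C.
- In week two, run untreated and S1-treated slices beside a lambda ladder. Start with 1% agarose, 0.5× TBE, 6 V/cm, 14 °C and 1 to 20 second pulses for 20 hours, then repeat with longer pulses. A linear element runs at 160 kb in every case, while an intact circle often stays in the well or migrates anomalously until S1 opens it. Some circles band at the same position in both lanes, though, so rest your claim on the digest.
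- In weeks three and four, excise the untreated band with minimal UV exposure, wash it in TE and enzyme buffer, digest overnight with 20 to 40 units and rerun it. Fragments of the predicted sizes show that the ends are fixed and that the band is your contig. Randomly broken circles would smear.

That leaves two weeks for repeats. If the excised band is too faint, digest whole plugs and probe a Southern blot with a unique sequence from near each end.

Many actinobacterial linear plasmids carry proteins on their 5′ ends. If you have time, sensitivity to exonuclease III with resistance to lambda exonuclease supports this, though linearity doesn't depend on it.

Before ordering enzymes, check the contig for terminal inverted repeats. Assemblers often collapse them, leaving doubled coverage at one end and making your predicted fragment at the other end too short.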